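A normal PCR band, you might say, means a normal fly. But after a transposon is excised, a line can give that band and still lack detectable protein, possibly because of a small regulatory lesion far away. Screen by band size and you throw that mutant out.

An empty-looking culture well invites the same mistake. Some mammary progenitors make clones too small to see, and you find them only by replating. In each case we have made being obvious a condition of being counted.

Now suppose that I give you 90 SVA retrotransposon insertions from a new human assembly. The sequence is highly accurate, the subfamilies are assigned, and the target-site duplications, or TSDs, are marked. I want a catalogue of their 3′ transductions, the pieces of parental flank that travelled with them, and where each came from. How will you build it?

You must decide what qualifies, and if you picture only the classic example, every exception goes into the bin together. Ask for 30 bases and a unique match, and short segments become your invisible clones, while multiply matching ones become your misjudged flies. Your catalogue will be incomplete and will flatter your assumptions.

Here is what you have to know. These transductions can be about nine bases long, often simply the parent's TSD. You can't map nine bases across a genome, so shortlist parents by shared variants and look immediately after their tails. If nothing matches, write "unresolved". When a longer segment hits several places, inspect each. A hit with a poly(A) tail, or inside a TSD pair with an SVA, is probably a sibling. Strike those out, and look for the origin, usually also present in chimpanzee.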